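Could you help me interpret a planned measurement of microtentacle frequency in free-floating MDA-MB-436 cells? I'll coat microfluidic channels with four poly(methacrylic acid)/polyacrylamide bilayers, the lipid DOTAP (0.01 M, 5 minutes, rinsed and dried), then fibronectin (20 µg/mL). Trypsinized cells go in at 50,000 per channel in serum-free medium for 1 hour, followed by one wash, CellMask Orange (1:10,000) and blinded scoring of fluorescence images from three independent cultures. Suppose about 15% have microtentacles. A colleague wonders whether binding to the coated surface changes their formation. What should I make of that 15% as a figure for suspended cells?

Let's draw the surface from the bottom up and ask what a cell lands on. The polymer bilayers resist protein adsorption and cell attachment. DOTAP adds a cationic lipid that holds the membrane through a wash. Then we add fibronectin, which is net negative at neutral pH and should adsorb readily to that lipid. Our top layer is therefore an integrin ligand, applied at a standard concentration for making cells adhere.

Could lipid contact alone alter microtentacles? They reflect a balance between microtubules pushing outward and the actin cortex restraining them. A small passive tether leaves the cell round and provides no matrix signal, so we would expect little change from DOTAP itself.

Fibronectin is a much larger concern. An hour is enough for cells to engage integrins, reorganize actin and begin spreading. Serum-free medium doesn't prevent this, because we have supplied the ligand and the medium supplies the divalent cations, and routine trypsinization generally leaves enough functional integrin. Microtentacles are a response to detachment and subside as cells spread, while filopodia and retraction fibers can be mistaken for them with a membrane dye. The wash then removes the cells still floating, so we score mainly those that have attached.

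We should therefore read 15% as the protrusion frequency of cells reattaching to fibronectin for an hour. It probably underestimates the frequency in suspension, by an amount we can't recover from these images. Your colleague is right about this surface. To get the figure you want, we would omit fibronectin, tether with DOTAP alone and confirm that the cells stay round, then compare them with unwashed cells in polymer-only channels at the same time point.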